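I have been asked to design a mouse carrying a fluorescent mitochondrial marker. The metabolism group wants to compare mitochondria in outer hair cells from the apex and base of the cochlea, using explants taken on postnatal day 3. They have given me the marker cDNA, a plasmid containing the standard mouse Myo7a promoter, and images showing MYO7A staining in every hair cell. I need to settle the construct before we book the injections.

I will recommend replacing the Myo7a promoter, because it would probably leave the basal half of their comparison unlabeled. That fragment comes from around the first exon and follows only the canonical isoform. It is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones. Their staining looks universal because the antibody recognizes several isoforms. Basal outer hair cells apparently get their MYO7A from another start site.

First, I will write down the target: outer hair cells, all turns, already fluorescent on day 3.

Next, I will look up the alternative transcription starts of each candidate gene, work out which transcript the available fragment belongs to, and judge it by its own reporter pattern. The Myo7a start about 10 kb downstream is tempting, but its role is inferred, and I cannot treat it as a working promoter.

My construct will be CAG, a loxP-flanked stop cassette, the marker and polyA, in that order. We will cross the line to Atoh1-Cre or Gfi1-Cre. Once the stop is excised, expression depends on CAG. If the group cannot manage a cross, Pou4f3 or Myo15 elements are candidates for direct expression. I will not spend money on insulators or extra Myo7a founders, since the gradient belongs to the native isoform too.

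Then there is timing. Myo15-Cre begins around day 4, after their dissection, and the postnatal onset of prestin drivers makes those risky as well.

Finally, my choice of driver rests on general practice, so I must check it in day 3 pups. I will image apical, middle and basal turns at identical settings, scoring inner and outer hair cells separately. For each group I will record the fraction positive and marker intensity divided by MYO6 staining, which is stable along the cochlea. I will hand over the line once basal outer hair cells are reliably labeled.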